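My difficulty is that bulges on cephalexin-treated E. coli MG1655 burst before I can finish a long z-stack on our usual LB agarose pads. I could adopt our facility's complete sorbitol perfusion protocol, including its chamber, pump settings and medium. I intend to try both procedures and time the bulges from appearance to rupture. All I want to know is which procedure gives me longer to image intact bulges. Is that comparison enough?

Yes, pads are the right reference. Perfusion by itself lengthens the average life of these bulges, probably because flow detaches some that then persist. A claim about sorbitol's own contribution would therefore need a matched run with flow and cephalexin but no sorbitol. You are choosing between whole protocols, however, and extra imaging time is useful whichever component supplies it. Split one culture between the two procedures, score lifetimes identically, and describe any gain as belonging to the complete protocol. Then adopt whichever gives you more time for your stacks.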